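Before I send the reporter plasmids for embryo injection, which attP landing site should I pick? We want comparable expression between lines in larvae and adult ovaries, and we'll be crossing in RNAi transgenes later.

I'd use attP2 on 3L for every reporter. It integrates reliably, has low background and expresses well in larval tissues and both the germline and somatic cells of the ovary. Keep the backbone identical so that the lines are comparable.

Check your RNAi stocks before ordering, because TRiP hairpins sit at either attP2 or attP40. A reporter and hairpin at the same site can be combined in a single cross, but you can't recombine them onto one chromosome, and pairing can alter expression through transvection. An attP2 reporter works well with attP40 hairpins or VDRC KK lines, both on chromosome 2.

If most of your hairpins are at attP2, choose attP40 instead. Keep it heterozygous in experiments, as the site lies at Msp300 and can cause phenotypes of its own. If you need hairpins at both sites, VK00033 on chromosome 3 is a good alternative, though I'd check ovary expression with one construct first.

For GAL4-driven reporters, use UASp or UASz if you need germline expression, since UASt works poorly there at any site. Likewise, choose VALIUM20 or VALIUM22 short hairpins for germline knockdown. When the transformants arrive, keep two independent lines per construct, confirm integration by PCR and compare them at the same copy number.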